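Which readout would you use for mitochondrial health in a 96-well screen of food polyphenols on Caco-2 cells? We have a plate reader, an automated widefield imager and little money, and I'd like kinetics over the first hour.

I'd measure membrane potential with TMRM on the widefield imager. It's cheap and responds within minutes, and images reveal the precipitates and cell loss that would mislead a plate reader.

Use subconfluent cells in black, clear-bottom plates. Load 20 nM TMRM with a little Hoechst for 45 minutes at 37 °C in phenol red-free medium, and keep TMRM present throughout, including in additions. Take a baseline, add compounds at roughly 1 to 50 µM, then image every five minutes at 10× or 20× with low light. Report background-subtracted intensity per cell relative to baseline and vehicle. Include matched DMSO, 2 to 5 µM FCCP and 1 µM oligomycin on each plate, in triplicate.

The main trap is that Caco-2 cells export TMRM through P-glycoprotein, which many polyphenols inhibit, so brighter needn't mean healthier. Retest hits with an efflux inhibitor such as 1 µM elacridar in all wells. Also run treated cells without dye for autofluorescence, and dye plus compound without cells for quenching. Make solutions fresh and check hits with catalase, since polyphenols can generate peroxide in medium.

If the imager is too slow or unheated, use the plate reader in bottom-read mode and image only the hits. An ATP endpoint in glucose versus galactose medium makes a good independent confirmation. Avoid MTT and resazurin, which polyphenols can reduce directly.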